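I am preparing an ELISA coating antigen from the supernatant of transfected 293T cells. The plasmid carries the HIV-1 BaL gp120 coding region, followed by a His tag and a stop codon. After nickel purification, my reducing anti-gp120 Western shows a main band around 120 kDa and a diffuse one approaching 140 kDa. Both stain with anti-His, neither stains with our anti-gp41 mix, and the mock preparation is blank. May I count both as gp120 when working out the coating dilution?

Yes, count both. An upper band deserves suspicion when cells express full-length Env, because uncleaved gp160 can run near 140 kDa and escape an anti-gp41 mix. Your reading frame ends after gp120 and its tag, so these cells cannot make gp160. Both bands carry the tag and are missing from the mock, which makes differently glycosylated gp120 the sensible reading. Further blots to look for precursor would add nothing.

Run a twofold dilution series of your preparation beside a gp120 standard of known concentration, preferably from the same strain. Choose an exposure without saturated pixels, draw one box around both bands, and subtract the local background. Interpolate the lanes that fall within the standard curve, correct for loading volume and dilution, and average the estimates.

The stock volume you need is the coating concentration multiplied by the total coating volume, divided by the stock concentration. Start at about 1 µg/ml and titrate with your positive and negative sera. Describe the antigen as recombinant gp120 with apparent glycosylation heterogeneity.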